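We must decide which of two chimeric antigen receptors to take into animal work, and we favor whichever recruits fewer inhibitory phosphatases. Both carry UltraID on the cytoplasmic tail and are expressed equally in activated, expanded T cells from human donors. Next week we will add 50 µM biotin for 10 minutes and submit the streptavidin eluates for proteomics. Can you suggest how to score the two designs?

Secure the labeling before scoring anything. That pulse can fail in expanded primary T cells, making both receptors appear free of phosphatases. Leave the cultures in their standard biotin-containing medium, supplement to 500 µM, and allow 16 hours, or roughly 2 hours to examine early signaling. Wash well before lysis. These conditions have not been widely validated, so verify by blot that each receptor labels above unsupplemented cells and differently from GFP-UltraID. Only then compare phosphatase enrichment over that control, using known receptor partners as evidence that the assay worked.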